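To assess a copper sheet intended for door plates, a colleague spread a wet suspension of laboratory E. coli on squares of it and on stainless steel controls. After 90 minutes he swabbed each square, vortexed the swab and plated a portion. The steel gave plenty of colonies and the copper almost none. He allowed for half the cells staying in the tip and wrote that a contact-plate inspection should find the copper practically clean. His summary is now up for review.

The prediction does not follow from these swabs. Although the two techniques nearly agree on steel, pressing gel onto copper commonly recovers 100 to 1,000 times as many colonies. His nearly empty plates are compatible with hundreds of colonies at inspection. The likely explanation, still unproven, is that copper leaves cells too fragile to survive rubbing and vortexing, though they can recover directly on gel. Changing the agar is unlikely to help.

He should repeat the exposure with separate, equal squares for swabs and contact plates on both metals, matching timing, medium and incubation. All the swab liquid should be plated.

For each metal, he then takes G = mean log10(contact count) − mean log10(swab count). Subtracting steel's G from copper's estimates the extra discrepancy caused by this sheet. If copper swabs remain blank, he should use the detection limit and call the gap a minimum.

Finally, he should report mean log10(steel) − mean log10(copper) separately for each technique. Only the contact counts directly address what the inspector would find.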